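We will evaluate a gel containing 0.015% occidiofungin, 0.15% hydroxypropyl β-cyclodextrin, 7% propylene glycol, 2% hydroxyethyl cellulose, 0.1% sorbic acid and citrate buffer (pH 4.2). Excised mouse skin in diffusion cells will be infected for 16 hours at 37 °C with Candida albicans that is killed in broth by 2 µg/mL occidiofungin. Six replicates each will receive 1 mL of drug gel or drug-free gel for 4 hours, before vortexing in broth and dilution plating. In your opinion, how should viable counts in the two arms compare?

I'll start with the dose: 0.015% is 150 µg/mL, or 75 times the concentration that kills in broth. A millilitre is a large reservoir for a small skin patch, so depletion seems unlikely. The gel is mostly water, and a peptide this size should diffuse roughly a millimetre or two in four hours, readily reaching superficial yeast.

Could the cyclodextrin hold it back? I estimate about 1 mM cyclodextrin against 0.12 mM drug. Pushing free drug down to 2 µg/mL would require a binding constant near 100,000 per molar. Typical values are roughly 100–1,000, which would leave half or more free, and binding is reversible. Neutral cellulose and propylene glycol offer no obvious stronger sink.

I also wonder about the vehicle. At pH 4.2, about 80% of the sorbic acid is undissociated and active. However, at 0.1% it mainly inhibits growth, and is unlikely to clear an established infection in four hours. Both arms contain it, so plenty of control colonies should remain.

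Finally, drug could carry over into recovery. Even the whole dose in, say, 10 mL of broth gives 15 µg/mL, falling to 0.15 after hundredfold dilution and further in agar. With prompt dilution, that should add little to four hours at full strength.

I expect substantially fewer viable Candida with the drug gel, as a rough estimate tenfold to a thousandfold fewer than with drug-free gel. Cells sheltered in biofilm or skin may survive, but the difference should be clear and reflect occidiofungin's activity.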